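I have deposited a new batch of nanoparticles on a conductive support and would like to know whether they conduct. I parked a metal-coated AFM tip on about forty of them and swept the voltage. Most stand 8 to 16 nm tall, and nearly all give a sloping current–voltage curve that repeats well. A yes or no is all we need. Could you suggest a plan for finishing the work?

First find the height at which your instrument can tell a known insulator from a known conductor. Although tunnelling reaches only a nanometre or two, tip–substrate leakage can mimic conduction up to roughly 20 nm, even in dry samples with repeatable curves. Results differ between laboratories for unknown reasons, and some setups pass almost nothing through a few nanometres, so measure your own limit.

1. Deposit insulating and conducting references, such as vaterite and gold, covering your sample's heights and extending beyond 20 nm. Keep the substrate, tip type and settings identical.
2. Vacuum-dry all specimens overnight and measure in a dry atmosphere.
3. Take about 100 sweeps on bare substrate to establish the highest measurable conductance.
4. Locate particles in non-contact mode, lifting the tip between points. For each sweep, record h = z(tip in contact) − z(substrate). Particle diameter can greatly overstate this gap.
5. Fit G = dI/dV near zero bias and plot G against h for all three materials.
6. Set the cutoff where the insulator falls to the noise while the conductor stays high, and interpret only sample points above it. If the insulator conducts even at large heights, look for adsorbed water or contamination.
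7. If your particles are too short, measure thicker, continuous pieces of the same material. Use topography to exclude loose piles, whose poor contacts can hide conduction. A positive result supports conduction in single particles without proving it.

If all your points fall below the cutoff, report that current was observed but could not be distinguished from tip–substrate leakage. That is also all your present data allow, since they establish neither conduction nor insulation. A clear slope above the cutoff gives you a qualitative yes, but no absolute conductivity or carrier identity. Do not reuse the cutoff for lateral measurements between electrodes on an insulator.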